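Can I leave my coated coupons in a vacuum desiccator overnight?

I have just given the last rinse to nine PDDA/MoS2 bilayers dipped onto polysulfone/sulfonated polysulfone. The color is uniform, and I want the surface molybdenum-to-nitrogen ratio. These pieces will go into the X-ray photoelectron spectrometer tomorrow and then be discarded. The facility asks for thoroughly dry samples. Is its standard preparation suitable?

Yes, follow the facility's instructions. Drying needs careful control when such membranes are going back into water. A never-dried coating can float off, while a fully dehydrated support loses permeability, so filtration samples get only about 10 minutes at 60 °C before immersion.

Your pieces go from the spectrometer to the waste bin, so neither wet adhesion nor permeability matters. Put them face up in a clean holder, dry them overnight under vacuum, and mount them without touching the coated surface.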